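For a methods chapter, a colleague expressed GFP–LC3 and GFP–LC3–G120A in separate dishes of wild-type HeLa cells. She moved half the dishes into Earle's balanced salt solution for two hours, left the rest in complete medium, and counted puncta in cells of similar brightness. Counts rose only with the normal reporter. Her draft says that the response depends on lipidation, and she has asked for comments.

A hasty review would wrongly call this unresolved and demand ATG5 knockouts. Those are needed when an unfamiliar stimulus recruits LC3, because endogenous lipidated LC3 may hide the mutant's ability to reach the same membranes. Two hours in Earle's solution, however, is ordinary starvation, for which the need for lipidation is well established. Her diffuse mutant means what she thinks it means. She should report starved minus fed puncta per cell for each construct, show the variation between independent experiments, and keep her conclusion as written.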